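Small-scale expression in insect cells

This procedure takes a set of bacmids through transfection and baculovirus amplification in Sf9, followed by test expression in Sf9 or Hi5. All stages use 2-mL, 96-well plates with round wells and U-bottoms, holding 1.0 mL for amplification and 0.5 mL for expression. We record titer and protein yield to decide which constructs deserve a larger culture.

1. Check that the shaker's orbit is 3 mm in diameter. Other orbits, square wells and volumes outside 0.5-1.0 mL mix differently and need separate validation.
2. **Set 1,200 rpm for every stage, including amplification.** A cautious 800-1,000 rpm may grow healthy Sf9 well, but it lets Hi5 and infected Sf9 settle, causing poor growth and erratic results.
3. Keep that speed after adding virus. Sinking speed scales with diameter squared, so a cell that swells by 25% falls about 1.6 times faster.
4. Use a breathable seal at 27 °C and about 70% humidity. Finish each incubation within about four days, because evaporation changes the medium.
5. Verify suspension with Hi5 and visibly swollen Sf9, since the setting rests on one laboratory's experience. Stop the shaker and immediately look for sediment. Count cells from the upper liquid, resuspend, and count again. An increase indicates settling.
6. If you need to adjust, try 1,000, 1,200 and 1,400 rpm, because a lower series may miss every adequate speed. Require no sediment, good viability and a dry seal.
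7. Include flask controls for titer and yield, so that poor plate conditions are not mistaken for poor constructs.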